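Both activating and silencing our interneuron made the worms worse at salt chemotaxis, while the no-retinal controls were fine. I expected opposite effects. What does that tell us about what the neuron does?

Most likely, the information is in the neuron's changes in activity. Worms navigate by timing turns to rising or falling salt, so holding the neuron either high or low erases that signal. Your result supports a role in chemotaxis, but doesn't reveal whether it promotes runs or turns.

Alternatively, it could control movement more generally. Track speed and reversals under each manipulation without a gradient. Marked slowing or poor coordination suggests a motor problem, while opposite changes in reversals would reveal the sign that your chemotaxis index hides. Check that the sign holds in dim, medium and bright light, each with no-retinal controls, since weak and strong stimulation may act differently.

To test timing, give pulses of a few seconds only when worms head up the gradient, then only when they head down. Opposite effects on chemotaxis would support the idea. Without closed-loop tracking, calcium imaging during salt steps is the best next experiment.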